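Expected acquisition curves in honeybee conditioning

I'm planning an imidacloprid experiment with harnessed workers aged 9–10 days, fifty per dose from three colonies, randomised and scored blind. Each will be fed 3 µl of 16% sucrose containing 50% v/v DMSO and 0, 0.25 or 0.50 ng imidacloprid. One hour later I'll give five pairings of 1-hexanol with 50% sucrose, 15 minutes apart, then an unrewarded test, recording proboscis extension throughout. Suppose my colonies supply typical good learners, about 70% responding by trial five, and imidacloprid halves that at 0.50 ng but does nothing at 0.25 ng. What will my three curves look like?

Your 70% figure describes ordinary good learners, but your zero-dose bees will also have swallowed 1.5 µl of DMSO. That is about 1.65 mg in an animal of roughly 100 mg, or 16 g/kg. Spread through its body water, it would give roughly 2%, or 0.3 M, with much more in the gut at first. This is a substantial osmotic load, at a concentration that can affect membranes and neuronal excitability. Even partial absorption during the wait and the hour of training is likely to depress sucrose responsiveness and learning. Some bees may also refuse the mixture, making the dose uneven.

Giving every group the same vehicle only cancels its effect if the bees retain enough performance for imidacloprid to reduce, and if the two act independently. For illustration, if DMSO lowers controls to 20%, halving that gives ten responders against five out of fifty, which you could not reliably distinguish. If the solvent already blunts the reward, the insecticide may add even less. Discarding bees that fail to respond to sucrose would leave smaller, selected groups.

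I would therefore expect three low, shallow, largely overlapping curves, starting near zero and remaining low at the unrewarded test, instead of two reaching 70% and one reaching 35%. Their exact height needs a pilot, but the likely outcome is that poor controls hide your real 0.50 ng effect. Fortunately, you hardly need the solvent: your top dose is about 0.17 mg/l, and imidacloprid dissolves in water to roughly 600 mg/l. Use an aqueous stock, or keep DMSO at 0.1% or less in all groups, and check that vehicle-fed bees learn as well as those given sucrose alone. With that change, your assumptions predict about 70%, 70% and 35% at trial five.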